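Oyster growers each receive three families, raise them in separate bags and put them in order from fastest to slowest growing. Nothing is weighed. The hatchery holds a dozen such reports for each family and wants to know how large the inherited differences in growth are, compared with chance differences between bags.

Let growth equal a family mean plus normal error with variance one. A family leading another by d wins with probability p = Φ(d/√2), where Φ is the normal distribution function and φ its density. Inverting gives d = √2 Φ⁻¹(p), with variance approximately 2p(1 − p)/[nφ(d/√2)²] from n comparisons.

This variance explodes as d grows. Weighting family estimates by inverse variance therefore silences both extremes and understates genetic SD. The remedy is more comparisons: plan roughly 30 growers per family, and possibly over 100 once genetic SD exceeds twice residual SD.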